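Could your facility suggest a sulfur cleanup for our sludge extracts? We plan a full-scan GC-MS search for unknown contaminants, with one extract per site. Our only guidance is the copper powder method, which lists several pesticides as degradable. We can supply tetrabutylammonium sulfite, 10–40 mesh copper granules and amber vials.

Your guidance was written for a different form of the reagent, and rules retain the properties of whatever they were built on. CT software designed for iodine, for instance, overcorrects calcium for body size because it assumes iodine's stronger dependence.

Judging granules by powder would exaggerate their harm and steer you towards sulfite, which recovers a minority of compounds poorly. Among unknowns, you would never notice those losses.

We suggest the granules. Probably owing to their smaller surface, they typically return about 90% of semivolatiles from solvent, and over 80% even of those pesticides. Activate with concentrated hydrochloric acid, rinse three times each with water, methanol and dichloromethane, add until discoloration stops, and refrigerate overnight. Include a treated blank and a spiked sludge extract.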